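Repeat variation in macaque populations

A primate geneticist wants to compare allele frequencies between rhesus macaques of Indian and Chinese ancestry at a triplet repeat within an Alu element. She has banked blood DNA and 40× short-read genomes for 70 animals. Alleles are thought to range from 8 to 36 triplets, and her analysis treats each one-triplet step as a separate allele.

An allele can fit within a read and still be crossed by very few reads, particularly ones that map reliably within an Alu. Standard callers can therefore disagree with long-read amplicons in over half of longer-allele carriers. This evidence comes from a single human locus, so the rate in macaques is uncertain.

She should use the genomes for SNP haplotypes and sequence long-read amplicons from every animal compared. That includes apparent homozygotes, which may conceal a missed allele.

The repeat is amplified by long-range PCR from unique flanks, and product sizes are noted on a gel. Purified products are sequenced to about 3,000 repeat-spanning nanopore reads per animal, a workable depth rather than a known minimum. One basecalling model and one set of TRGT repeat boundaries serve both populations. Calls that contradict a band or haplotype require inspection of individual reads, since PCR can stutter and favor shorter alleles.

Even deep nanopore data can be consistently offset. She should confirm a subset by capillary fragment analysis before treating the counts as exact.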